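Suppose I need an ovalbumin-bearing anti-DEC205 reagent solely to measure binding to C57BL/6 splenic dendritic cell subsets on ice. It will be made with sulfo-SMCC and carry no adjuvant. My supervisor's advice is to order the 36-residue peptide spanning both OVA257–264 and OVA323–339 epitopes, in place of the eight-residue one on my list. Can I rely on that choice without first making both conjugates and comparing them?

Yes. To see why, write the signal above background as a rough sum:

Staining ≈ binding through DEC205 + binding through peptide + binding through any attached CpG.

Bare antibody supplies the first term, mostly on CD8α+ cells. Coupling the eight-residue epitope introduces the second on both subsets, and ice doesn't prevent it. Total brightness then overstates receptor binding.

Two diagnostics follow. An isotype with the same cargo lacks the first term and so exposes the others. Likewise, 100 µg/ml unlabelled anti-DEC205, given 15 minutes before 30 nM conjugate, suppresses only the first, leaving the short-peptide conjugate partly blocked.

With the 36-residue peptide, off-target staining disappears and blockade becomes complete. That is established for your cells, antibody and assay, and doesn't depend on identifying the short peptide's binding partner. Your third term is zero because you attach no CpG.

Adding CpG would call for those diagnostics again, and a benefit in animals is unproven, but your experiment involves neither. Order the longer peptide and skip the comparison.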